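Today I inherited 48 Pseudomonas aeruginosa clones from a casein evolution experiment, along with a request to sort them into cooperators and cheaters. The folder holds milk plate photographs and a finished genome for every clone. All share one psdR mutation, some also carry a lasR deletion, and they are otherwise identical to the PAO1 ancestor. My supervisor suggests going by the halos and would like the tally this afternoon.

Halos overcount cooperators when a collection includes rpoS mutants, which clear milk while exploiting other cells' aminopeptidase. With uncharacterized clones, I would test for growth on N-acetyl-L-glutamate as the sole nitrogen source to expose them. Here, though, every genome is known and rpoS is intact throughout. The clones differ only at lasR, and milk shows that difference well.

I will follow the suggestion, scoring clearing clones as cooperators and the rest as lasR-type cheaters. Then I will divide each count by 48 and send the tally.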